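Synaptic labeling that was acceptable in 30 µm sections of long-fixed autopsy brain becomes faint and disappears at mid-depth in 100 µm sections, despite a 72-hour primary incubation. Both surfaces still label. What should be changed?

I would first give the primary three 72-hour rounds, with fresh antibody each time. Labeled surfaces with an empty middle suggest that antibody is not getting through the heavily crosslinked tissue, and replenishing it can often solve that without retrieval or clearing. Keep your usual dilution, shaking at 4°C in blocking solution with 0.3% Triton. Then wash and give two rounds of fresh secondary, two hours each at room temperature. Allow about eleven days. Whether fresh antibody or extra time matters more is uncertain, and each antibody needs checking at 100 µm.

These are the causes to consider, likeliest first:

1. Diffusion is too slow. If three rounds fall short, heat floating sections in 10 mM citrate at pH 6, or Tris-EDTA at pH 9, for 30 minutes at 80°C. The latter is often more effective but harsher. Permeabilize overnight in 0.5% Triton, then give the primary five to seven days, shaking at room temperature with 0.3% Triton and 0.02% azide. Extend the secondary to 48 hours, since it faces the same barrier, or use a Fab fragment or nanobody secondary.
2. The outer layers are consuming the antibody. Synaptic antigens are abundant enough to capture it on the way in, typically leaving bright surfaces with a sharp boundary. Use 0.5 to 1 mL per section each round, and test double the concentration if the boundary persists.
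3. Scattering is weakening the signal. This cannot be the main cause if the far surface is bright when imaged through the section. If it is dim, use a mountant with a refractive index near 1.52 and an oil objective with sufficient working distance.

The quickest check is to cut across a stained section and image the cut face. A dark central band confirms a staining problem. Reapply secondary alone to that face: if the band fills in, the secondary was limiting, and otherwise the primary was.

Compare one, two and three rounds on adjacent sections, including a 30 µm reference and a control without primary, because lipofuscin can resemble puncta. To reduce autofluorescence that hides faint puncta, expose sections in PBS to ultraviolet light for 18 to 24 hours before staining. Check that puncta density is steady through the depth before quantifying.

If the middle stays blank, try another antibody against the same target or return to 30 µm sections, which are adequate for most synapse counts. If you need the thickness for tracing, try SDS delipidation before staining.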